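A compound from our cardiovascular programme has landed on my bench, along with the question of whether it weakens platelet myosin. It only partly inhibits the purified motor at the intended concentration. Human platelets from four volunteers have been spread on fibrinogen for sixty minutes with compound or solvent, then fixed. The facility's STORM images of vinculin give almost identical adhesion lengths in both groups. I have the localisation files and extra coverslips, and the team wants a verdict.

A quick verdict of "inactive in platelets" would mistake an insensitive measurement for a negative result. Mild myosin inhibition loosens molecular packing while leaving adhesion length nearly unchanged, even at STORM resolution.

The files may already hold what I need, provided each volunteer's samples shared staining, acquisition and blinking correction. I will pick regions within adhesions blind and apply DBSCAN with a starting radius of 17 nm and a minimum of 15 points. After checking those values against precision and background in controls, I will freeze them. My endpoints are nanocluster area, which should rise, and localisations per unit cluster area, which should drop.

The extra coverslips are for STED. Across phalloidin-stained bundles I want integrated intensity, minus background, divided by width at half maximum. I also want median myosin IIA cluster intensity per cell at a constant threshold. Weaker myosin should lower both.

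I will compare conditions within volunteers. Because this signature has limited support, I will add 3 µM blebbistatin as a benchmark and request micropost measurements before claiming reduced force.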